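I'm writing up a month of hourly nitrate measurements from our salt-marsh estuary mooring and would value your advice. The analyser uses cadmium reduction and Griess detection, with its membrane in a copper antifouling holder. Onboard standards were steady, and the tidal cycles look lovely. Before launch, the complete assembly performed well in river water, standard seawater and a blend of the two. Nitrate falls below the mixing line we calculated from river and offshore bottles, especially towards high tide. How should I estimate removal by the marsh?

First establish whether that nitrate is really missing. A copper holder can erase anywhere from a fifth to most of the signal while preserving convincing tides. The suspected agent is Cu(I), kept stable by chloride and estuarine thiols, which consumes the assay's diazonium intermediate. Your prelaunch waters may have lacked that combination.

1. Collect fresh water at the mooring at low, middle and high tide.
2. Analyse replicates through your holder and through a copper-free plastic assembly, reproducing the hourly wait.
3. Express the discrepancy as 100 × (holder result/plastic result − 1), and plot that percentage, with its scatter, against salinity.
4. For supporting evidence, compare both assemblies using artificial seawater containing nitrate and 8 mg/L glutathione. Humic acid is no substitute.
5. Redeploy with a regularly changed polymer membrane in plastic fittings, and verify it against simultaneous bottles taken clear of the intake.

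If the holder suppresses readings, estimate removal from the new record. Multiplying the old one by a constant will fail, since suppression generally worsens in saltier water.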